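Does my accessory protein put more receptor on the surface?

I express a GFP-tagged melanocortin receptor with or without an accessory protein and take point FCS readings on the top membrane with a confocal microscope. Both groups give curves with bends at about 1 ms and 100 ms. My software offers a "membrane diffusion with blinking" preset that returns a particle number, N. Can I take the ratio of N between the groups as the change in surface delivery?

**Best answer:** First establish what the 1 ms bend is. Your detection volume is roughly 200 times deeper than the membrane and includes receptor inside the cell. The preset would call its movement blinking and count it as delivered. That pool can supply a quarter or so of the diffusion amplitude, and a trafficking partner may change it, so the error need not cancel in a ratio.

Enter this custom function:

G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²·τfast)))] + G∞

Calibrate the lateral radius w₀ and fix the axial-to-lateral ratio s. Seed τT at 5–10 µs and hold it well under τfast. Using D = w₀²/(4τD), expect around 0.1 µm²/s at the surface and 3–20 µm²/s inside.

Before processing everything, try these on a few cells from each group:

1. Open the pinhole to twice its diameter. This matters most. Diffusion times get longer, so a fast time that ignores the change belongs to photophysics.
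2. Swap the 3D term for an exponential and compare weighted residuals. Adjusted R² can mislead you here.
3. Lower the focus into the cytoplasm. An internal source raises f while both coefficients hold steady.
4. If you can, label an extracellular tag with a membrane-impermeant dye. Most of the fast component should disappear.
5. Blot cytosolic and membrane fractions for GFP. Intact fusion found only in membranes, with no free tag, points to internal membranes.

If the checks agree, compare (1 − f)·N between groups at identical settings, confirming that T is similar. Treat this as an apparent surface number, because f counts molecules only when both species are equally bright.

Call the other component "fast intracellular diffusion." Vesicles are an unproven carrier, and these speeds are high for them. The evidence comes from transiently expressed adrenergic receptors, so your own controls matter.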